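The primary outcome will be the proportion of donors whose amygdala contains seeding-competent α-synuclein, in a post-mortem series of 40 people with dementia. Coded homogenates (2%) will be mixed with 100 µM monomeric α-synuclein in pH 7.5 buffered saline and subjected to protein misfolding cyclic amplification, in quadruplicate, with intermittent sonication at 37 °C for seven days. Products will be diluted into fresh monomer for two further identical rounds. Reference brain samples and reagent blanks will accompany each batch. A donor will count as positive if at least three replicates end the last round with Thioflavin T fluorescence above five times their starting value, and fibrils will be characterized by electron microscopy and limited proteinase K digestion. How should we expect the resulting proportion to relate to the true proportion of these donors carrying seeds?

We should expect the measured proportion to overestimate the true one, possibly approaching 100% however many donors carry seeds. As designed, it cannot be read as a prevalence.

The reason is that α-synuclein can form fibrils without a seed. A concentration of 100 µM is roughly 1.4 mg/mL, at which vigorous agitation in saline at 37 °C commonly produces fibrils within days. Sonication promotes nucleation and breaks new fibrils into further seeds, and brain lipids may also encourage nucleation. Each reaction gets 21 days of this treatment, and anything arising in an early round is carried forward and amplified. Genuinely seeded samples should rise sooner, but a reading at the end of round three discards that difference.

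Requiring three of four replicates protects against occasional stray positives, but not against conditions that make most tubes aggregate. Spontaneous fibrils also bind Thioflavin T, look fibrillar by electron microscopy and have protease-resistant cores. Digestion patterns may distinguish folds, but they are not part of the positivity rule. The blanks and any seed-free reference brains would reveal the problem, although they could not tell us which positive donors were real.

Before testing the series, we will therefore run known positive and several pathology-free amygdala homogenates through the whole procedure, since blanks alone omit the effects of tissue. We will use freshly filtered monomer and reduce its concentration, the sonication and the duration or number of rounds until positives convert reliably while negatives remain flat. Fluorescence will be followed over time, with the threshold and cutoff time fixed before decoding. Batches with converting negative controls will be invalid, and donor calls will be compared with α-synuclein immunohistochemistry. Only after that validation will we report the proportion as an estimate of seed carriage.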